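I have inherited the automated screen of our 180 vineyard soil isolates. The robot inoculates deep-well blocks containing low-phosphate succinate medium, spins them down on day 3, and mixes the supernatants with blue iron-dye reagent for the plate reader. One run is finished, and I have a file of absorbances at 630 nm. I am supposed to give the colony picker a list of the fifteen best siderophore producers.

Before I write that list, I need more blocks. Every well received the same carbon source, and a strong producer can make almost nothing on a substrate that does not suit it. Robotic precision will simply reproduce that low value. Switching everything to glucose would risk hiding other strains, including some pseudomonads, so each isolate must get both.

I will preculture in rich medium, wash three times in saline, and inoculate M9-type medium with no added iron. One set of blocks gets 20 mM glucose and a parallel set gets succinate. Matching the carbon takes 30 mM succinate. If the shaker has room, a third set gets 5 mM benzoate.

The phosphate was presumably lowered to protect the Chrome azurol S (CAS) reagent, but that could cost some strains over half their yield. I will grow several at about 70 mM and at one-tenth of that, logging biomass and final pH because buffering changes too. Full strength stays if it yields more.

The robot will sample on days 3, 5, and 9 to catch early peaks and late starters. It will dilute full-phosphate supernatants and the medium blank fivefold in water, or further to reach the linear range. Desferrioxamine B standards go in equally diluted medium, and I must confirm that this medium reads like water with the reagent. If dilution hides weak producers, I will use low phosphate for them.

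Once the color is stable, I will read at 630 nm, calculate (blank − sample)/blank, convert with the standard curve, and multiply by the dilution factor. Each isolate is ranked on its highest titer, with close values tied because the assay is semiquantitative.

I will also spot everything on CAS agar. Any isolate that grows poorly in liquid, or makes a halo despite negative wells, gets another medium before I drop it. Then the picker can have its list.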